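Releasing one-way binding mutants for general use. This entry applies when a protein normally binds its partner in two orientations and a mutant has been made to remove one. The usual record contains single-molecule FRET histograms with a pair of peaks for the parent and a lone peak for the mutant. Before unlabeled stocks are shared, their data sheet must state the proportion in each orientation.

1. Enter "unresolved" initially. A dye, including a terminal one, can suppress one orientation enough to make a mild mutation look complete while sparing both parental peaks. That orientation may still dominate unlabeled stocks.
2. Establish a readout that needs no dye, because more FRET data repeat the bias. For mechanically distinct orientations, pull with site-specific tethers and a marker domain on each partner.
3. Validate assignments using whole traces, since strong complexes sometimes break at low force after a domain unfolds. Fractions should hold across speeds and move oppositely with opposing mutations.
4. **Run labeled and unlabeled mutant in that assay.** This is the deciding step. Include both parental forms if possible, but never as substitutes, because dye and mutation effects need not add.
5. Convert fractions to odds, f/(1−f), to separate the effects. The labeled-to-unlabeled ratio measures dye bias, and the unlabeled mutant-to-parent ratio measures the mutation.
6. Record the unlabeled fraction and contact time, since freshly formed and aged complexes may differ. Never borrow another complex's correction, because bias depends on the dye's surroundings.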